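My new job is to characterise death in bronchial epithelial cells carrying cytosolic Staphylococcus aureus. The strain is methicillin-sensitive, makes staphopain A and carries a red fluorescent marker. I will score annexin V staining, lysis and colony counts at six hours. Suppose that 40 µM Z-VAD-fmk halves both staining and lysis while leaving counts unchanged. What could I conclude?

The whole inference would depend on one compound being selective at one dose. Related proteins often share susceptibilities, and when both drive an outcome, blocking them together magnifies the apparent importance of either. In sea urchin embryos, a little extra of the BMP inhibitor Smad6 also dampens Nodal signalling, probably because their machinery is similar, and the resulting defect exceeds that of losing BMP.

My second protein could belong to the bacterium. Staphopain A, like caspases, is a cysteine protease, and the death it promotes includes annexin V staining. I could mistake its inhibition for evidence of apoptosis, and counts wouldn't warn me, since bacteria invade and initially multiply normally without it.

Z-VAD-fmk inhibits purified staphopain A, with an unknown effect inside cells. I could therefore report only that the drug reduced death, and that this doesn't establish caspase dependence. To go further, I'll test the drug with wild-type, protease-deficient and complemented bacteria, infect caspase-knockout cells, and image whether caspase activation precedes membrane rupture.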